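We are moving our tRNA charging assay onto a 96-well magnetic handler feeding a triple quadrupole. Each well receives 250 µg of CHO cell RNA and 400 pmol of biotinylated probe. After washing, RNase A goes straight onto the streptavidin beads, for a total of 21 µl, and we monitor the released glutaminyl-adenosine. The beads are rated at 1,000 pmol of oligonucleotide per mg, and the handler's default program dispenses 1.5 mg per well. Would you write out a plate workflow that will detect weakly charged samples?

Change the bead dispense first. A generous default looks like insurance for capture, but once all the probe can bind, further beads add little and crowd a small digest. Even twice the necessary mass can cost more than half the signal. Poorer digestion is the suspected reason, though product may also stick or become trapped. A different detector cannot recover material left in the well.

1. Set bead mass to 1.25 × probe amount ÷ rated capacity. Here, 1.25 × 400 ÷ 1,000 gives 0.5 mg, a third of the default.
2. In sealed deep wells, hybridize RNA and probe in 500 µl of 2× SSC, pH 4.8, at 50°C for an hour. Cool, collect on the beads, and wash with that buffer.
3. Resuspend in 10 µl of buffer and dispense 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). After ten minutes at room temperature, add 2.2 µl of 50% trichloroacetic acid.
4. Spin the plate, transfer equal aliquots, and spike each with the same amount of leucine-enkephalin. Measure the liquid remaining, since wash carryover differs between wells.
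5. Add the 2′ and 3′ peak areas, divide by the standard area, and multiply by total supernatant volume over aliquot volume.

Devote the first plate to checking the dispense, because the penalty is not established across bead types or tRNAs. Run pooled RNA with 0.25, 0.5 and 1 mg, three wells each, and program the lowest mass that comes close to the best signal. Wells lacking RNase or containing an unrelated probe should be blank.

If weakly charged samples still escape detection, load more RNA before considering more probe. Then lock both RNA input and bead mass across plates, so that differences in recovery do not pass for differences in charging.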